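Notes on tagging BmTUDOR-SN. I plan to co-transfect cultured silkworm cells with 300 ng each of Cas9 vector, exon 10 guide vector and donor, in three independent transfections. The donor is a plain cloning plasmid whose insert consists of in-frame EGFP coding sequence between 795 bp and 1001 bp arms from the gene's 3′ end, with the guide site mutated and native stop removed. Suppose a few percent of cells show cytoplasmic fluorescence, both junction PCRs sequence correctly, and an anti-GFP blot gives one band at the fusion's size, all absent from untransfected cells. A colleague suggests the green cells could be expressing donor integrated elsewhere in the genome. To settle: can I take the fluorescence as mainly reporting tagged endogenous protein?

Let's follow the donor into a cell. In the first hours, many copies arrive, but their EGFP has no dedicated promoter, so it should stay essentially dark. Over the next day or two, Cas9 cuts exon 10. If the cell repairs from the donor, EGFP joins the native reading frame, the mutated guide site prevents recutting, and fusion protein accumulates under the gene's own control.

Now suppose our cell instead stitches the donor into an unrelated break, as your colleague suggests. That can happen, but to glow it generally needs to land in an active gene, in the right orientation, with a usable reading frame. Only a small fraction of insertions will manage that. To dominate our signal, those events would have to light up a percent or more of all cells, without selection.

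We can also ask what such a cell would make. The 795 bp arm encodes at most about 29 kDa, so with EGFP we get roughly 56 kDa or less. The same limit applies to cryptic expression from unintegrated plasmid. Fusions to other genes would have assorted sizes. Neither route explains a single band at the full fusion size, roughly 125 kDa, because the donor lacks most of that coding sequence.

So yes, we can take the fluorescence as mainly reporting tagged endogenous BmTUDOR-SN. The junctions show correct targeting, the blot shows that the fusion is the dominant GFP species, and the cytoplasmic location fits. Some cells may carry silent insertions elsewhere, but those don't change this reading.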